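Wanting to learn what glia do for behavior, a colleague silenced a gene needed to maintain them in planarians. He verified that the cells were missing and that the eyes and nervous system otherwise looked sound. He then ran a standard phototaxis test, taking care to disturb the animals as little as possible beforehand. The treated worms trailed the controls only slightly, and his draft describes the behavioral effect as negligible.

The telling detail is how little the animals were disturbed. Such care favors glia-depleted worms, which may perform well until their nervous systems have been kept busy for some time. Poor clearance of transmitters is one proposed reason, though it is untested and the behavioral evidence is itself sparse.

To check his conclusion, he should place a sustained challenge between two five-minute gradient runs. Both groups spend 20 minutes under direct LED light, 25 to 30 centimeters from the lamp, on an orbital shaker turning at 50 to 100 rpm. A momentary jolt is no dependable substitute. He should prevent warming, soften the settings if spare controls deteriorate, and begin the second run as soon as shaking ends.

Starting worms centrally and scoring them every minute will help separate late arrival from failure, and both belong in the analysis. Taking darker as higher, he should test whether scores fall more from the first run to the second in treated worms than in controls, accounting for batches and repeated observations. Until then, "negligible" applies only to rested animals.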